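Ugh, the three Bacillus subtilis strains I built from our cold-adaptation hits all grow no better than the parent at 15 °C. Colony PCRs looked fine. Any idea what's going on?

My best bet is that each mutation alone does too little to show in a growth curve. A few percent advantage is plenty to win during evolution, and it may lie in lag or recovery from cold shock rather than doubling time. Compete each strain 1:1 against a neutrally marked parent at 15 °C, with the original medium, aeration and transfer schedule. Use four to six replicates for 30 to 50 generations, and swap the marker to control for its cost.

Before that, run the evolved isolate alongside the parent in your current assay, since that's the quickest way to narrow things down. If it doesn't win either, the assay is missing the advantage, or that isolate never had one. Start from matched exponential precultures, and use shaken flasks if that's how they evolved, because Bacillus clumping and lysis make long plate reader runs unreliable.

If the evolved isolate clearly wins and your builds carry its exact alleles, your mutations probably need partners or were passengers. Revert each in the evolved background. Losing the advantage means the mutation matters there, so build combinations next, starting with whichever arose first. No change suggests a passenger, so revisit the sequencing for genes hit in independent lines and for missed amplifications or deletions.

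The builds could also be wrong, since colony PCR generally confirms the size of a locus and won't show a point mutation. Send the products for Sanger sequencing now, as recombination can bring in the marker without the linked change. If you made deletions in place of the evolved changes, or left a cassette in an operon, rebuild the exact alleles without markers and keep two or three independent transformants. This matters most for missense or promoter changes. Deletions often mimic an early stop, frameshift or lost start codon, but even these may leave some function, so compare the exact allele with the deletion at 15 °C before dropping the gene.

If all that draws a blank, transform the parent with genomic DNA from the evolved isolate, enrich at 15 °C alongside a no-DNA control, and sequence the winners to see which donor mutations they share.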